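# Ruling out infection in fly lifespan comparisons

In separately maintained Drosophila stocks, an unnoticed infection can shorten the control's life and make an isogenic mutant look long-lived. Backcrossing, excluding Wolbachia and repeating cohorts can then give a reproducible but false longevity result. Matching genotypes does not match microbes.

The cause is something that embryo bleaching removes. Nora virus is the likely agent, but it may merely accompany harmful gut bacteria or another pathogen. Bleaching restores lifespan in Nora-positive stocks either way.

Affected wild types can lose roughly 20–40% of their lifespan. The loss occurs in D. melanogaster of the DrosDel iso w1118 and Oregon R backgrounds, and can affect mutants too. Its size shouldn't be assumed with other resident microbes or rearing conditions, but screening is cheap, so do it by default.

## Procedure

1. Screen each stock for Nora virus by RT-qPCR, including a positive control and a host reference gene. A workable input is 5 ng total RNA per 10 μl reaction. Pool flies aged beyond three weeks under assay conditions, since titres in routine stocks are often low. Compare the control's lifespan with published healthy medians (about 70–90 days) and a second wild type, allowing for strain and rearing differences.
2. Bleach positive stocks. Soak embryos in 3% bleach for 3 minutes, rinse twice in distilled water for 1 minute each, and let microbes recolonize from the food. This removes the false advantage, but takes some weeks and resets the microbiome. It is also the first thing to try for an unusually short-lived control that tests negative.
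3. Bleach the other stocks in the comparison too, so that handling is equal.
4. Retest the descendants and aged flies from each cohort, because negative stocks can turn positive. As first precautions, handle clean stocks separately and avoid feces or used food from untested flies.
5. Repeat the lifespan comparison with bleached and unbleached flies in parallel. Recovery does not identify the agent. To blame Nora specifically, compare cleaned flies with and without the virus added back.

## When the ordinary comparison is right

An ordinary isogenic test for longer life is appropriate when both stocks test negative and the control lives normally. Randomizing flies from one stock between treatments also avoids this confound, although shared infection could change the effect's size. If the mutation itself makes equally cleaned stocks develop different microbiomes, the resulting lifespan change is a real, indirect effect of the gene.

If cleaning closes the gap, do not credit the gene with a direct effect on aging. If the gap persists, proceed to genetic rescue or an independent allele.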